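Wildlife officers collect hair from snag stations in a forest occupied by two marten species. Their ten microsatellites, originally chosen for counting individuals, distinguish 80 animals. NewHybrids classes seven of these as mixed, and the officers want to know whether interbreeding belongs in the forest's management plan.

Repeat lengths recur through mutation, so pure martens can share alleles across species. Ten loci cannot always outweigh such coincidences. If each pure animal is miscalled with probability f, complete isolation still yields 80 × f apparent hybrids. Limited evidence suggests f can reach about a tenth, giving eight.

Hence, simulate genotypes from pure references, analyze them identically, and measure f as the share of parentals miscalled. Doubt that any hybrids exist until seven clearly exceeds that background and the calls survive Structure (K = 2), altered sample sets and, preferably, thousands of SNPs.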